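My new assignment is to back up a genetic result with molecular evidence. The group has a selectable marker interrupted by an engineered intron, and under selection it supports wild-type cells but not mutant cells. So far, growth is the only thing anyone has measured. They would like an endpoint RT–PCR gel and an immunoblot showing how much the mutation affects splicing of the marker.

What does growth actually tell me? It says that wild type clears a threshold, which may lie far below what I can see as a band. If I simply harvest these cells, both strains could look unspliced and I would understate the defect.

So my main job is to tune the reporter for each readout. I can vary the gap between branchpoint and 3′ splice site, trying 12, 16, 21 and 30 nucleotides without adding an earlier acceptor. Those values may not transfer to our intron, so every version goes through every assay in both strains.

For selection, I will keep a version weak enough to stop the mutant. For bands, I will take a middling one that puts wild type well above background and the mutant visibly lower. It is fine if that one lets both grow.

An efficient version will check my detection. If it works while another gives two blanks, I need more reporter output before drawing conclusions. Should our original already give clear wild-type bands, it can serve throughout.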